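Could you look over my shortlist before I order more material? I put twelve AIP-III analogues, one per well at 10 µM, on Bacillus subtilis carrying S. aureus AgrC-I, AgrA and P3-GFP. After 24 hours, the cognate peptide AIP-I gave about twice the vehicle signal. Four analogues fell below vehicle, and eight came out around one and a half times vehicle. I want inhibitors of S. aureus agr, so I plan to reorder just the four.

Keep all twelve for now. AIP-III itself inhibits group-I S. aureus, yet alone in B. subtilis it can produce roughly 70% of AIP-I's rise above vehicle. Your eight may behave similarly. The twofold window probably reflects basal AgrA activity, so it says little about native effect sizes.

Titrate each analogue against a fixed, activating dose of AIP-I, with AIP-II and AIP-III as controls. Retain anything that brings the signal below AIP-I alone, even if it activated by itself. Then check those in an S. aureus reporter and order according to that result.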